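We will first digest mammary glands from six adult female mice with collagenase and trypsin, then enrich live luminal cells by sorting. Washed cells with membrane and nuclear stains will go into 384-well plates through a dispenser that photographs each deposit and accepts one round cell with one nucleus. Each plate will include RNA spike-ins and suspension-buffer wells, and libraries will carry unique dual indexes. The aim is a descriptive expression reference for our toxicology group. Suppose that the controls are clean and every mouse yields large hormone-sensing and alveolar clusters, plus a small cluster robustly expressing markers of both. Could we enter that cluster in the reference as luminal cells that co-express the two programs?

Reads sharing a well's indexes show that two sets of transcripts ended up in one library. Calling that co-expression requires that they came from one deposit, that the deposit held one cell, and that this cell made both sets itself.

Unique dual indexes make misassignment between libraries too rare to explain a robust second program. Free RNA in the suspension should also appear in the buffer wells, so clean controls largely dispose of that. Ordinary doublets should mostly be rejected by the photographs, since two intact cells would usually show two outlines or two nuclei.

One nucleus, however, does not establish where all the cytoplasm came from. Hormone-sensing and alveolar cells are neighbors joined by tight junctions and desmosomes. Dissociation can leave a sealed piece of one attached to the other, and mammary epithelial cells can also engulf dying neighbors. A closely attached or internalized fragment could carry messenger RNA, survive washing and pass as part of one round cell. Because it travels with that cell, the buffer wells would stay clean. But could a piece small enough to escape the photograph supply a robust second program? Volume goes with the cube of diameter, so a fragment a quarter as wide as its host adds under two percent to the material. That might contribute a few very abundant milk transcripts, but hardly a broad set of markers at substantial levels. An attached piece with even a third of the host's volume would be about seventy percent as wide, and the membrane stain should show it as a second lobe. An engulfed remnant is also a poor source, because its messenger RNA is degraded during cell death and digestion.

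A strong mixture would therefore need something approaching a whole second cell, which is just what accepting one round outline with one nucleus screens out.

Yes, with clean controls and the same result in all six mice, I would enter the cluster as luminal cells that co-express the two programs. I am fairly confident in that description, though it would not establish that they are progenitors.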